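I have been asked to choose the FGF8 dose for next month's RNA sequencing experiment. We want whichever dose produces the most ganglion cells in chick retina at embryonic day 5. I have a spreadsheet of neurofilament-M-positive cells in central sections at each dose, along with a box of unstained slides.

I need a recount before ranking doses. Precursors of every retinal neuron class briefly express neurofilament-M, so the apparent winner might simply boost neurogenesis. RA4 shares this problem, and selecting by shape or vitreal position still admits migrating amacrine and horizontal precursors.

I will stain the spare slides and rank doses by Islet1-positive, Prox1-negative cells, a definition usable through about day 6. If FGF8 speeds development, cholinergic amacrine cells could already fit that definition, so I will also exclude cells expressing choline acetyltransferase or check the ranking with Brn3a.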